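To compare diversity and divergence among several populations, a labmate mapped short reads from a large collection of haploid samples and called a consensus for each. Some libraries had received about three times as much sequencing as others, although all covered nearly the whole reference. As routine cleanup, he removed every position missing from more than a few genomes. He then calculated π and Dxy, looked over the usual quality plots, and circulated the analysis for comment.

The cleanup needs to be undone. Shallower genomes tend to resemble the reference too closely, however much of it they cover. Removing incomplete positions can make that trend fade, but calls fail most at variable sites, and every extra genome adds a chance of failure. Tidy quality plots may therefore describe an alignment that has lost most of its variation.

He should return to individually masked genomes and compute each pair's differences over all positions called in both, invariant ones too. He should then chart each genome's depth against its distance from the reference and from a fixed panel similarly related to every population. The depth where the curve levels out becomes his minimum, and only genomes above it enter the main π and Dxy averages.

A population left with fewer than two genomes gets a ratio: its π over that of depth-matched genomes from one well-sampled population, in the same regions. Afterward, he should check for a remaining slope. He can also test his original filter by tightening it in stages, since declining per-site diversity reveals selective loss.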